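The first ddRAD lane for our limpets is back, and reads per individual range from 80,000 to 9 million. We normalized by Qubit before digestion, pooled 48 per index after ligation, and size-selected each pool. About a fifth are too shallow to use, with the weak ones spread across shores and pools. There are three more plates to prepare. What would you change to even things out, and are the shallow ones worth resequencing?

I'd suspect DNA quality first, since Qubit misses degradation and the mucus polysaccharides that inhibit digestion and ligation.

1. Run ten weak and ten strong extracts on a gel, undigested and digested. Bead-clean poor cutters and re-extract degraded samples with CTAB.
2. Plot reads by barcode. If the same barcodes fail across pools, replace those adapters.
3. If neither explains it, requantify well-mixed dilutions and pipette at least 2 µL, since viscous DNA transfers unevenly.

For the new plates, pool by DNA quality, keep half of each ligation, and rebalance after a shallow test run.

Resequence samples within about threefold of your target depth if they have mostly the usual loci, repooling them separately from leftover ligations. Remake those near 80,000 reads, since rerunning the original pools mostly feeds the strong samples.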